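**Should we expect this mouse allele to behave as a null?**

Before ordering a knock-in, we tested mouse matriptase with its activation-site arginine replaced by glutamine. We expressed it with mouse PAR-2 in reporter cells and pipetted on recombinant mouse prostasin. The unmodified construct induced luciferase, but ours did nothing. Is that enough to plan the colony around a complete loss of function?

No. Prostasin supplied in solution can activate signaling through wildtype matriptase and still miss a working zymogen. When active prostasin is coexpressed on the membrane, zymogen-locked R614Q gives roughly wildtype signaling. Zymogen-locked mice are also viable with mild defects, so a null is a poor assumption.

Clone full-length mouse prostasin, preserving its C-terminal anchoring signal. Transfect HEK293 cells in 24-well plates with 100 ng each of that plasmid, matriptase, HAI-1 and PAR-2, plus 50 ng SRE-firefly and 20 ng Renilla. Feed at 18 and 48 hours, starve overnight, and lyse without adding any protease.

Test both alleles and a catalytically dead matriptase against active prostasin, inactive prostasin and vector. Express firefly/Renilla relative to the no-matriptase value in each group. A mutant signal that depends on active prostasin means your first result was a false negative.

The evidence for the delivery effect is narrow, resting on one mutant in overexpressing cells. Running your original treatment alongside will show whether it holds for your mouse constructs.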